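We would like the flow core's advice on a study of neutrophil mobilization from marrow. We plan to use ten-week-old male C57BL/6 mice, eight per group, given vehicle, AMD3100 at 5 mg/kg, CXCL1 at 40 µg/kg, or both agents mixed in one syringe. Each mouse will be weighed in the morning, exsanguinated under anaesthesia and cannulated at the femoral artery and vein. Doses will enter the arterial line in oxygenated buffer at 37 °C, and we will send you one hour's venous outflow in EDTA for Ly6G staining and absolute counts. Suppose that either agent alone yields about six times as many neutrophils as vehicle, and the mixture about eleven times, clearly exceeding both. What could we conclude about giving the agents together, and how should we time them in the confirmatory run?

Does elevenfold mean synergy? Each agent adds 6 − 1 = 5 vehicle units, so simple addition predicts 1 + 5 + 5 = 11. The mixture matches that. It fits CXCR4 blockade loosening retention while CXCR2 stimulation draws cells out, but it cannot prove independent mechanisms, because a larger dose of either agent might do as well.

Could I be counting something other than release? In an intact mouse, blood counts balance release against margination, tissue entry and return to marrow. Here the animal is exsanguinated and the outflow is collected, so lung trapping, splenic release and recirculation drop out. Residual blood is represented in the vehicle group. Some cells could detach from limb vessels, but marrow is much the largest reserve in that territory.

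Should I stagger the doses because CXCL1 usually acts faster? That would matter for a single blood sample, which can catch one peak and miss the other. An hour's pooled outflow counts early and late cells alike, and arterial delivery removes differences in absorption. Delaying either agent would also shorten its time to act within the collection.

Might the mixture be limiting itself? Whole-body doses delivered to one limb could desensitise CXCR2, and the releasable pool is finite. Either could conceal a greater interaction. However, CXCL1 works alone at that dose, and the mixture delivers both increments in full, so nothing here suggests interference that a delay would cure. Loss of responsiveness would not hide cells from the count either, since they are identified by Ly6G.

What would I conclude, then? At these doses, the agents together mobilise more neutrophils from the perfused limb in one hour than either alone, by an approximately additive amount. I would give them simultaneously from one syringe in the confirmatory run, with the same collection period. I am fairly confident that the mixture will again exceed both, though less sure that it will land on exactly elevenfold.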